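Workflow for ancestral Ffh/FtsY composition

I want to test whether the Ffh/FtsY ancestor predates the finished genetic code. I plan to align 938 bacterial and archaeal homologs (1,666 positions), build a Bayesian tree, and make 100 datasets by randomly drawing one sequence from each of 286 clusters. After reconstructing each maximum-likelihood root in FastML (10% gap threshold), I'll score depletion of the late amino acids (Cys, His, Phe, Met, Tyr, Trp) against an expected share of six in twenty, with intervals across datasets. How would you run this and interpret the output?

Let's imagine that the tree converges, all 100 roots show depletion with tight intervals, and our conclusion is still wrong. What did every dataset share? Each was compared with six in twenty, which assumes that amino acids are used equally. These six make up only roughly 14 to 15% of ordinary modern proteins, and probably less in Ffh and FtsY, which are poor in Cys and Trp. A present-day sequence would therefore look at least twofold depleted against 30%. We would get a positive result almost regardless of the ancestor's age.

Next we have the reconstruction. Choosing the most probable residue at uncertain sites tends to favour common amino acids and drop rare ones. At so deep a root, a shift of a few percentage points is plausible, which could equal the signal we want. Redrawing sequences from the same clusters repeats that bias, so our intervals cannot reveal it. Gap filtering adds a related mismatch, because the retained GTPase core has its own composition, unlike the methionine-rich Ffh M domain or the variable FtsY N terminus.

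We should therefore align the shared NG domain, root between the two paralogs, and compare the ancestor with modern sequences at exactly the same columns, weighting clusters equally. We should calculate composition from posterior residue probabilities. Then we simulate evolution along our tree from ancestors of modern composition, with realistic site preferences, and run the whole pipeline to see how much depletion it creates unaided. Simulations starting from depleted ancestors tell us whether we could recover a real signal.

As planned, the analysis will almost certainly report strong depletion that says nothing about the code's history. We should replace 30% with the matched, simulated null. Only a deficit beyond that null, ideally stronger at the duplication than at the later Ffh and FtsY ancestors, would support an early origin, and even that would not prove the code was unfinished.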